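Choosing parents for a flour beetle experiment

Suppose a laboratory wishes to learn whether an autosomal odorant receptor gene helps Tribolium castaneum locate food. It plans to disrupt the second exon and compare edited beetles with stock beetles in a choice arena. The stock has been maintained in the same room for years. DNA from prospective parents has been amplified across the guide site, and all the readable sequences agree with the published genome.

Before accepting a parent, count its copies of the exon. Sequencing reports only what amplifies, so a chromosome with an old deletion spanning a primer site is invisible beside a normal one. Carriers pass inspection, and their descendants may lack the receptor without any editing.

Run digital PCR and divide the target concentration by that of a single-copy autosomal reference. A value near 1 indicates two copies, whereas 0.5 disqualifies the beetle. Revisit unreadable samples too: persistent target failure in DNA that amplifies elsewhere suggests that both copies are missing.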